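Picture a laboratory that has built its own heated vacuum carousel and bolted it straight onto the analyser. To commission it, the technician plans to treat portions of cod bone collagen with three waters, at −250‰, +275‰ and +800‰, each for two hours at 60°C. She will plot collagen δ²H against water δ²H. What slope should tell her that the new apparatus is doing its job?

That slope is approximately the exchangeable fraction, and she should expect about 0.06, perhaps 0.05 to 0.10. Her end points will typically sit just 60–65‰ apart.

You may remember 17–25% for collagen. Those numbers are largely offline measurements, possibly swollen by moisture picked up again in handling. Her samples never meet air after treatment, and simply halving the old numbers still aims too high.

Now, experience elsewhere is mixed, so she should repeat the series with standards. If they pass and the slope holds at 0.06, she can leave the plumbing alone.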